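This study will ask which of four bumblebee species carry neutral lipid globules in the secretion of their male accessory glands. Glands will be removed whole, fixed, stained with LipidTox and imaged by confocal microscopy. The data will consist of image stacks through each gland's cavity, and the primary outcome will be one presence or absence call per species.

Faint or dark species will initially be coded as unknown. In the fly *Drosophila willistoni*, LipidTox detects gland globules poorly before puncturing and stains them afterwards. Bumblebees may or may not share this behaviour, which would create false absences. For each such species, we will therefore stain opened and unopened glands alongside *D. melanogaster* as a positive control, verifying retained secretion by transmitted light. Persistent negatives will be retested in opened glands with LysoTracker Deep Red. We will assign "not detectable" only when both dyes leave retained secretion dark and the control stains.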